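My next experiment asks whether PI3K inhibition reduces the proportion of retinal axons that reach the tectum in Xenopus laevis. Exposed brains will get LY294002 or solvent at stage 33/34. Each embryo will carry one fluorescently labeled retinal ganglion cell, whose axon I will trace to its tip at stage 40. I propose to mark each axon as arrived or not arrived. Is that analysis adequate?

Yes, it is. Arrival scores cause trouble in bulk fills, where the axons that reach the tectum earn the whole brain a yes even though many others have stopped at the turn. Those images need a comparison of tract widths at and beyond the turn. You will follow single axons to their tips, so one that stops at the turn already counts as a failure to arrive. A width ratio would also be unsuitable for such sparse labeling.

Define the tectal border and the turn from control anatomy, and trace with the treatment concealed. Include every axon whose tip you can identify, however short it is, and confirm that each apparent ending is not simply the axon leaving the image stack. Note where each tip lies as you score it. With one axon per embryo, each embryo supplies one observation. A shortfall will mean reduced arrival by stage 40, and calling it permanent would take a later stage.

Keep your per-axon score, and compare the arriving fractions between drug and solvent groups.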